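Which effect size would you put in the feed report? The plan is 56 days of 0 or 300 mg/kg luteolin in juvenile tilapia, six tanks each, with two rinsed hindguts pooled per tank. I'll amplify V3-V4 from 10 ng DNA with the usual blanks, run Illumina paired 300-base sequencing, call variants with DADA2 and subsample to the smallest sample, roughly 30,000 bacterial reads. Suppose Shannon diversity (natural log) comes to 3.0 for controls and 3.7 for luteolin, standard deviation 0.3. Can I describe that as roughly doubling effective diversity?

Shannon diversity in natural-log units converts to an effective number of equally abundant variants by exponentiation. Values of 3.0 and 3.7 give about 20 and 40, a ratio of 2.0. The question is whether anything besides community structure could supply that gap of 0.7.

Limited depth is one candidate. Equal read counts do not guarantee equal bias, because the more diverse community loses more of its rare tail. However, Shannon diversity weights variants by abundance, and at 30,000 reads a variant at 0.1% is expected 30 times. Even with several hundred variants present, the sampling bias is roughly 0.01, perhaps rising to several hundredths once DADA2 discards the rarest sequences. The portion that fails to cancel is far below 0.7 and would probably understate the luteolin effect. Depth matters much more for total richness, which is not the claim here.

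Bacterial input could also differ between diets, because 10 ng of rinsed hindgut DNA may be mostly fish DNA. If luteolin lowered bacterial load, reagent contaminants would take a larger share of those libraries and inflate their diversity. Producing the whole gap would require a diverse contaminant set to contribute very roughly 15% of reads in the luteolin samples and little in the controls. Contamination on that scale should be evident from comparison with the planned blanks, and nothing given suggests it.

The description is therefore justified. With six tanks per diet and a standard deviation of 0.3, the standard error of the difference is 0.17, giving a 95% interval of about 0.31 to 1.09. The report can say that luteolin roughly doubled the effective Shannon diversity of pooled hindgut bacteria, from about 20 to 40 effective sequence variants (ratio of geometric means 2.0, 95% confidence interval about 1.4 to 3.0).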